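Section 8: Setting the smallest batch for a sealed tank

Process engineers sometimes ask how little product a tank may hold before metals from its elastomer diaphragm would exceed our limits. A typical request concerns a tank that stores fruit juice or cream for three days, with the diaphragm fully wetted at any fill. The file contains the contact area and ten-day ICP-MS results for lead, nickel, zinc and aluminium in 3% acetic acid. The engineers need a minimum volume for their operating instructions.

Cream is on the product list, yet all the data come from acid. Elastomers can release over a hundred times more lead into 50% ethanol, so the calculated batch could be far too small.

1. Report cream as untested for now. The evidence covers few formulations and supplies no conversion factor.
2. Soak separate replicates in 3% acetic acid and 50% ethanol for ten days at 40 °C, using 2 mL per cm² including cut edges. Shorter soaks can miss lead.
3. Process blanks of both liquids, so that contamination is not mistaken for release.
4. Keep the higher concentration for each element. Ethanol may govern lead or nickel, while acid usually governs zinc and aluminium and sometimes lead.
5. Calculate minimum volume in mL as 2 mL/cm² × wetted area in cm² × higher concentration ÷ limit. This scales the test to the tank.
6. Adopt the largest volume across the elements, because every limit must be met. If it would restrict production, confirm in the actual product, since ethanol may not represent cream well.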